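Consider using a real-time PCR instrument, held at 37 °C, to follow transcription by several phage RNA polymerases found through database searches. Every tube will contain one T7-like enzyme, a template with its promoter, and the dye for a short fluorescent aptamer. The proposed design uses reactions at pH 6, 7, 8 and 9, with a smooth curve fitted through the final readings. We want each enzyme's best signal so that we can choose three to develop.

The grid has no tube at pH 6.5, where some mined T7 and SP6 relatives reach their highest aptamer fluorescence.

Write an enzyme's final signal as F(pH). For those enzymes, F(6.5) is roughly two to six times F(7.5), while F(7) retains little of the gain. F(6) may be close to the peak or far below it. It follows that low values of F(6) and F(7) fit either a flat curve or a sharp maximum between them. Curve fitting cannot distinguish the two, and reading the same tubes more often adds no information about the missing pH.

F(6.5) must therefore be measured directly. Run 6.5 and the standard 7.5 for every enzyme, with a T7 reference and a buffer that holds each pH, which Tris does poorly below 7. The shortlisting score is then

S = max[F(6.5), F(7.5)].

For a complete profile, sample from 6 to 9 at intervals of 0.5.

S measures light, and a matching gain in RNA mass is not established. Advance the three highest scorers, and choose production conditions by comparing full-length target RNA from equal reaction volumes at both pH values on a denaturing gel.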